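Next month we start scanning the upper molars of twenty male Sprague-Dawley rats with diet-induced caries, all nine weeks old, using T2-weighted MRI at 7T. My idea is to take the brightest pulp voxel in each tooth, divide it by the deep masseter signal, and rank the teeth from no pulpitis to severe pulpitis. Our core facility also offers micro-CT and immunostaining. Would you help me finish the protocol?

That ratio will give you the wrong order. Healthy horns at this age are bright in nearly every molar without being inflamed, and the normalized peak cannot be trusted to distinguish them from unexposed lesions. It also drops around exposures, so heavily inflamed teeth could rank as your healthiest.

Add sound nine-week-old males and run exactly the same sequence on them. Ask the core to classify lesions from micro-CT as reaching middle dentin, reaching inner dentin or exposing the pulp. Then view each tooth next to a sound counterpart.

If brightness stays within the horn, make no diagnosis either way. If it spreads much farther through the coronal pulp under a deep, closed lesion, read it as inflammation. If the pulp darkens around an exposure, expect dense inflammatory cells there and further inflammation outside the dark margin. This is a practical way to locate disease, though how accurately it diagnoses individual teeth has yet to be established.

For your ranking, including the distinction between no pulpitis and early pulpitis, order CD43 and CD68 staining and grade the sections.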